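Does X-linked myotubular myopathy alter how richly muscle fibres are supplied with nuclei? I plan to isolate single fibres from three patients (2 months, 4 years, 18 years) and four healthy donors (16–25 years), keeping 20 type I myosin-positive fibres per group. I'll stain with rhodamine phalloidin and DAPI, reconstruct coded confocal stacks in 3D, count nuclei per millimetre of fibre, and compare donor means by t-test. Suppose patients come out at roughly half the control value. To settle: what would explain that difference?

Nuclei per millimetre takes no account of fibre thickness, and these groups will differ greatly in it. Small type I fibres are characteristic of myotubular myopathy, and two of the three patients are young children, whose fibres would be much thinner than the controls' even in health.

That is enough to reverse the interpretation. As a rough illustration, a 20 µm fibre holds one ninth as much cytoplasm per millimetre as a 60 µm fibre. With half as many nuclei, it has about 4.5 times as many per unit volume. A diameter only 30% smaller would account for the entire halving at unchanged density.

The likeliest explanation is therefore thinner fibres, through both age and disease, and the result would not establish a poorer nuclear supply. Measure cross-sectional area from the existing phalloidin stacks, calculate volume per nucleus, and plot nuclei per millimetre against area for each donor. Attributing any remaining difference to disease will need age-matched controls, since only the 18-year-old currently has them.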